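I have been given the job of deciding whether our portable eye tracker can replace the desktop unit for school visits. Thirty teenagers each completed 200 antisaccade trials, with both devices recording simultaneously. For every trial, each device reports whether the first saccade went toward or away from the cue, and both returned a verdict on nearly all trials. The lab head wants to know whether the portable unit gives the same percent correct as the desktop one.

My first thought is whether percent correct is safe to compare. It causes trouble when a difference between ages or groups is read as a difference in resisting the cue. Those groups may differ in capture, in lapses, or in how long they wait, and the average cannot say which.

Here, though, both devices watched the very same eye movements. Every captured glance, lapse and delay is common to the two records, so none of them can differ between the things I am comparing. Any disagreement comes from measurement, and I have no reason to redesign the task.

I will do an ordinary agreement analysis. First I will settle with the lab head how large a discrepancy we can tolerate. For each teenager, I will subtract desktop percent correct from portable percent correct and plot that difference against the mean of the two. I will report the average difference and limits of agreement at 1.96 standard deviations on either side. Agreement elsewhere may not carry over to our setup, so I will also cross-tabulate the trial verdicts and inspect the traces where they conflict.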